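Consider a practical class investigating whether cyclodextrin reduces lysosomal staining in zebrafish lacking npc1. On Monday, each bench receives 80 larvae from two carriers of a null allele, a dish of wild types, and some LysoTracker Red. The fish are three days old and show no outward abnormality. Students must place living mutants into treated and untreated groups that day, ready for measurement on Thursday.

The session must include two hours during which the stained fish simply sit in clean water. Students who hurry to catch the fluorescence will find every larva glowing, with mutants only a little ahead. Fading is what reveals genotype, because normal olfactory placodes release the dye sooner than mutant ones.

After two rinses, stain both dishes in 1 µM dye for an hour in the dark. Rinse three times, then incubate in dye-free egg water for two hours at 28.5°C, still covered. Under 0.16 mg/ml tricaine, look for two red patches in front of the eyes. Once these have faded in the wild types, keep the incross larvae in which they persist. Each bench should find around 20. Finding 50 calls for fresh water and more time.

Rinse the selected fish, give half 2.5 mM 2-hydroxypropyl-β-cyclodextrin, and restain on Thursday to compare neuromasts. The sort's accuracy is only thinly documented, so finish by genotyping. A stray sibling looks much like a mutant that responded.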